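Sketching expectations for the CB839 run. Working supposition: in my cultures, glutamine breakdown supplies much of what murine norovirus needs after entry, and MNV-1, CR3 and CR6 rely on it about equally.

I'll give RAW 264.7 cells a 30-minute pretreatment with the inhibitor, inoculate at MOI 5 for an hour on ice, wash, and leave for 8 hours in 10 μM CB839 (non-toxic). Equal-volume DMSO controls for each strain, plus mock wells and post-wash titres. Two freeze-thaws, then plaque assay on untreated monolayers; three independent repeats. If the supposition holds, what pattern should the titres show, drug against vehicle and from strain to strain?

**At 8 hours, titres should be clearly lower with CB839 than with DMSO for all three strains, and by about the same fold.** Post-wash titres should match between drug and vehicle within each strain, and mock wells should give no plaques.

CB839 inhibits glutaminase, which converts glutamine to glutamate and so feeds the TCA cycle and amino acid synthesis. If that route supplies much of what the virus needs after entry, attachment will be normal but each infected cell will make fewer infectious particles. At MOI 5 for 8 hours, I am mostly measuring the yield of one round. Treated titres will probably still rise above the post-wash baseline, because glucose and the uses of glutamine that bypass glutaminase remain available. The supposition does not fix the exact size of the drop.

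Equal reliance predicts equal proportional losses, even if MNV-1, CR3 and CR6 reach different titres in vehicle. For illustration, falls from 10⁷ to 10⁶ and from 10⁶ to 10⁵ PFU/ml would show the same dependence, provided that both stay well above residual input.

The dose is non-toxic, so cell loss should not explain the gap, and drug carried over in the lysates will be diluted by orders of magnitude before reaching countable plaque wells. I'll calculate the drug-minus-vehicle difference in log titre for each strain in each repeat, expecting three similar downward shifts within replicate scatter.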